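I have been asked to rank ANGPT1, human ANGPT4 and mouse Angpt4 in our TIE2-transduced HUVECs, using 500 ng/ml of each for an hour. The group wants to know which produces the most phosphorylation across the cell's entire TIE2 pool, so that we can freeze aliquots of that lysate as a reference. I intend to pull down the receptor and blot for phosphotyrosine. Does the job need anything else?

The quantity requested is phosphorylation over the entire receptor pool, and that is what a blot of immunoprecipitated TIE2 reports.

Seeing mouse Angpt4 on the list did make me pause. It reads relatively low on such blots even though it activates TIE2 where these cells touch. If I had to declare it active or inactive, I would need confocal measurements of phosphorylated over total TIE2 at junctions. But nobody is asking for that verdict, and a junctional signal would not make a faint lysate a better reference.

I will therefore treat matched confluent dishes, leave one unstimulated, and lyse them cold with phosphatase inhibitors. After pulling down TIE2, I will probe for phosphotyrosine and then for total receptor, keeping the exposures below saturation. Dividing the first signal by the second in independent repeats gives me the ranking, which I will describe as whole-cell TIE2 phosphorylation at this dose and time.

I am going ahead with the blot alone and freezing the lysate that scores highest.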